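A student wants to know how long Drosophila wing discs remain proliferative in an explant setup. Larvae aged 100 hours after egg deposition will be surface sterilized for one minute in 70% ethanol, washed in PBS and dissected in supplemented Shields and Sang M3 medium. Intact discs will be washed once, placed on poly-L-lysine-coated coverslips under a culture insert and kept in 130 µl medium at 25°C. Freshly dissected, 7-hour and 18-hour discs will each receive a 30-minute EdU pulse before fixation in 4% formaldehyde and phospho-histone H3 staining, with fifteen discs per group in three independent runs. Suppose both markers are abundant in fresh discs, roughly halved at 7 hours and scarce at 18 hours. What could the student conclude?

The obvious reading is that the discs progressively stop proliferating in this setup. EdU labels cells in S phase and phospho-histone H3 marks mitosis, so their parallel fall indicates that fewer cells are cycling. Poor EdU penetration alone would not explain the loss of mitotic cells. Fifteen discs per group in three independent runs should be ample for a change this large, provided the runs agree.

That reading could be undone if sterilization or dissection had irreversibly injured the discs, so that they would fail in any medium. The ethanol, however, touches the outside of the larva for only a minute, while the discs are sheltered beneath the cuticle, and it is washed off before dissection. Only intact discs are used, and mechanical injury tends to be local and variable, whereas this decline affects whole groups. Most usefully, the fresh discs undergo the same sterilization and dissection and still show abundant DNA synthesis and mitosis after their 30-minute pulse. Handling would therefore have to cause hidden, delayed damage throughout nearly every disc. There is little reason to expect that, particularly as dissected discs, and even cut fragments, can grow when transplanted into adult hosts. Losing the larva's hormonal and nutritional support is a much more natural explanation for a gradual decline over hours.

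The straightforward reading holds. Under these conditions, wing discs from 100-hour larvae retain about half their initial proliferative activity at 7 hours and have largely stopped by 18 hours. The three time points do not show exactly when division becomes negligible, and the limit applies to this medium and mounting method. Experiments needing near-normal proliferation should be done in the first few hours, with 7 hours regarded as still active but already substantially slowed.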